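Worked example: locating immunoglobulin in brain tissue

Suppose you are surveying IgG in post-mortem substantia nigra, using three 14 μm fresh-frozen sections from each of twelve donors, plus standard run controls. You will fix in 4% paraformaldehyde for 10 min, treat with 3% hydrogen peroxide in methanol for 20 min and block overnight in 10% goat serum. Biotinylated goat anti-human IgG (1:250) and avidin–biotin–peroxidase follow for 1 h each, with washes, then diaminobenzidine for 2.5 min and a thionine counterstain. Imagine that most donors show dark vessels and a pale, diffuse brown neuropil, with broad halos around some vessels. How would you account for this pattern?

Begin with where IgG should be. Plasma contains roughly 10 mg/mL, while cerebrospinal fluid contains several hundred times less. Post-mortem human brain is not normally perfused, so its vessels retain plasma and should stain darkly. The small amount of IgG in the surrounding tissue should give a much paler signal, and any that escapes from a vessel should form a halo that fades with distance.

Diaminobenzidine reports peroxidase activity, so could the brown come from the tissue's own peroxidase, from endogenous biotin or from sticking of the detection complex? Red cells are the main source of peroxidase-like activity, and 20 min in 3% peroxide in methanol is a thorough quench for a 14 μm section. Overnight goat serum limits nonspecific binding of the goat antibody, and development is short. Biotin has not been blocked, but it lies mainly in mitochondrial enzymes, so it would tend to give granular staining that follows cells. General stickiness would give a fairly even wash. Neither would produce broad gradients centred on some vessels while sparing others. The pale neuropil is the least distinctive feature, but the antibody-omitted section among the usual run controls shows directly how much colour the detection system contributes, and after this protocol it should be nearly clear. The dark granules in nigral neurons, also visible in that control, are neuromelanin.

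The halos show where IgG has moved, although they do not date the movement. Plasma proteins can cross vessel walls during life, in the agonal period or after death, so halos alone do not establish barrier disease in a donor.

The pattern is best explained as real IgG derived from blood. It is concentrated in the vessels, present at low levels through the neuropil, and locally increased where it has leaked from particular vessels and diffused into the surrounding tissue.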